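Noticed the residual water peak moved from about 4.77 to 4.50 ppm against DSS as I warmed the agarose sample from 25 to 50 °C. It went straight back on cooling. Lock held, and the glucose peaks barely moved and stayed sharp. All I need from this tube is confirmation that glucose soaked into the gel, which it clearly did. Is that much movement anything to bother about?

No, that's just what water should do. Its resonance moves upfield by roughly 0.01 ppm per degree as warming weakens the hydrogen bonding, so 0.27 ppm over 25 degrees is right on target. The return on cooling and the sharp, steady glucose peaks fit an ordinary temperature effect.

If you run warm again, keep referencing to DSS, and reset any water suppression frequency once the temperature has settled. For this tube, you have your confirmation and can move on.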